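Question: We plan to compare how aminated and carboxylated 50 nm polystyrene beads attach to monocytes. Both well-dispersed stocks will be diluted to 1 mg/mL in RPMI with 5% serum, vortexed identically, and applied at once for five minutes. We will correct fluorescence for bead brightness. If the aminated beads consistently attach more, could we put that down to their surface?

Best answer: Preparing different materials identically is always worth a pause, because a procedure can suit one and spoil another, creating a difference of its own. With these beads, the danger would be comparing aminated clusters with carboxylated singles.

That requires a step that one type tolerates badly. Sonication is such a step: in this medium it can aggregate aminated beads at settings that suit carboxylated ones. Your plan contains none. After vortexing alone, aminated beads start out mostly single, even with a zeta potential close to zero. They do cluster over a day at 37°C, but you finish in minutes.

So yes, you could attribute the extra attachment to the surface, including whatever serum proteins it collects. Vortex both types and dose straight away, as planned.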